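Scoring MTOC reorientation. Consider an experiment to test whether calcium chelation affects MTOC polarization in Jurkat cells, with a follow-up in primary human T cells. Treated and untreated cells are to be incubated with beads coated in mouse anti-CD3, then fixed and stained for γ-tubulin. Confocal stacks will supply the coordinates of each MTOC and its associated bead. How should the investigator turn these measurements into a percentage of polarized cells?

The reference point in this design is a bead that the cell can engulf. Both Jurkat and primary human T cells can take up anti-CD3 beads, and coordinates alone cannot distinguish an MTOC facing a synapse from one lying beside an internal bead. Uptake by Jurkat cells can be efficient, although that rests on a passing observation, and deep wrapping could look similar.

Unless uptake has been shown to be rare, the Jurkat experiment belongs on a flat surface. Glass chambers are coated for one hour at 37°C with 25 µg/ml anti-mouse IgG. Meanwhile, 1 × 10^5 cells receive 1 µg/ml anti-CD3 (clone UCHT1) for 20 minutes on ice. They are transferred to the chambers for 15 minutes at 37°C, fixed in warm 4% paraformaldehyde for 20 minutes and stained for the MTOC.

Every cell in z-stacks of random fields is scored, to a total of at least 70 per condition. The percentage polarized is the share whose MTOC is both centered and at the surface in xz and yz views. Cells on a non-activating adhesive surface supply any numerical cutoff. MTOC height divided by cell height is a useful addition, because spread cells are flatter.

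Any bead experiment, including the primary-cell follow-up, starts with an uptake check in each condition. Fluorescent anti-mouse IgG, applied between fixation and permeabilization, labels exposed beads and misses enclosed ones. Free beads serve as the positive control. With a membrane or actin stain, 50–100 contacts are classified in z-stacks as external, deeply wrapped or enclosed.

For the primary cells, 4.5 µm beads and 15 minutes at 37°C are workable. An MTOC counts as polarized if it is under 4 µm from the center of a confirmed external bead. Retain this assay, reporting exclusions, when uptake is rare and similar across treatments. When uptake is common or changes with chelation, the remaining cells may be unrepresentative, so move the primary cells to a flat surface as well.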